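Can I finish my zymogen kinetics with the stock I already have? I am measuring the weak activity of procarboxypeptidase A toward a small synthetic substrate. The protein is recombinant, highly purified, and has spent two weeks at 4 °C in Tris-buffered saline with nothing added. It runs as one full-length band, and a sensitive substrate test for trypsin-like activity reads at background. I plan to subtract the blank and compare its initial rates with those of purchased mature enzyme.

Yes, go ahead with that stock.

Storage inflates a zymogen's apparent activity when the mature enzyme can activate its own precursor. Urokinase is an example. Even its plasmin-resistant K158E mutant appears to be cut after residue 158 by urokinase in the fridge. That protein is therefore kept in 10 mM benzamidine, separated from the inhibitor by size exclusion, and assayed immediately.

Your protein matures into a carboxypeptidase, which removes residues from C termini. Activating the precursor requires an internal cut, normally made by trypsin. A stray molecule of mature carboxypeptidase A therefore cannot generate more of itself, and your checks give no sign of an outside activator. Adding a storage inhibitor and a daily column would cost protein without solving any problem.

Measure initial rates in replicate over a range of substrate concentrations, subtract the substrate-only blank, and divide by enzyme concentration. Fit the Michaelis–Menten equation where the data follow it, and compare kcat/KM with the mature enzyme under identical conditions. Should the precursor's signal fall within blank noise, quote an upper limit.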